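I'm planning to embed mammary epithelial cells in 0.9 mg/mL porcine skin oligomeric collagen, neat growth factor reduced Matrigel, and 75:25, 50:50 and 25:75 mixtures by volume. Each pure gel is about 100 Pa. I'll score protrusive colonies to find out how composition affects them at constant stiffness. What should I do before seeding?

Put all five gels on the rheometer. With these materials, the mixtures containing half or three quarters Matrigel are softer than pure collagen, so your series changes mechanics along with composition. The quarter-Matrigel mixture shows no clear drop, but a modest one remains possible.

Settle on a tolerable difference first. Then, with one Matrigel lot, polymerise triplicates in place for 30 minutes at 37 °C and read the storage modulus, G′, at 1 Hz and 1% strain. For soft mixtures, try a stronger stock that keeps collagen at 0.9 mg/mL, which means 1.8 mg/mL for 50:50.

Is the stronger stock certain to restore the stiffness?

No. It corrects the collagen dilution, but the Matrigel is still diluted, and it might also disrupt links between fibrils. You will only know by measuring the revised mixture.

Treat the gels that land within your tolerance as matched in stiffness, though their fibrils may differ. For the others, revise and measure again, or name stiffness as a confound when you report protrusions.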